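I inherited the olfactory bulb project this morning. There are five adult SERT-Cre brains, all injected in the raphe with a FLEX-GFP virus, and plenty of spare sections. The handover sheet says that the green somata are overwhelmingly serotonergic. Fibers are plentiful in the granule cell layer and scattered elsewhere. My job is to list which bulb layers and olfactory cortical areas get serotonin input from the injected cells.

I should co-stain every candidate field for GFP, serotonin transporter and serotonin before listing it. Even FLEX can express without Cre, so good somata don't vouch for individual fibers. Perhaps 1–10% of ascending axons could be strays, enough to fake a sparse input. That range is uncertain for FLEX, so I'll measure colabeled over total GFP length per field and mouse. In confocal stacks, either marker must track the green fiber across successive planes. Only fields confirmed that way make my list, and GFP-only fibers get logged as unconfirmed.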